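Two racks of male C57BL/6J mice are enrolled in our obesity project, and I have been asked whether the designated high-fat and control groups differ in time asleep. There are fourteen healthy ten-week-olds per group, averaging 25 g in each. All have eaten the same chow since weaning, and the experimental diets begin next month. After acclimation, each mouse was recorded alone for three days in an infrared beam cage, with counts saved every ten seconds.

Beam-based sleep scoring becomes unreliable when a comparison involves obese mice or a recent diet change. It can erase the extra sleep that EEG shows in obesity, at cutoffs from 20 to 50 seconds, and new food can alter sleep without a matching change in activity. These recordings, however, precede the diets. Both groups are lean, healthy and eating their lifelong chow. The ordinary 40-second rule agrees with EEG roughly nine times in ten for such animals, so I will use it.

1. I will check the files for missing intervals, dead channels and clock errors. Missing data must stay missing, since filling them with zeros would create sleep.
2. For each mouse, I will find every run of at least four consecutive ten-second bins without a beam break. The whole run counts as sleep, and all other valid bins count as wake.
3. I will identify those runs before splitting the record by time, so that a bout spanning lights-off is preserved and its minutes go to the appropriate phases.
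4. I will divide the number of sleep bins by six to obtain minutes, then total them for the light phase, dark phase and full day. Two-hour profiles will let me see the daily pattern.
5. I will average the three days within each animal, leaving fourteen values per group for each outcome. I will compare daily totals with Welch's t-test and give the mean difference with its 95% confidence interval, showing the phase totals alongside. The interval will indicate how large a baseline imbalance remains plausible.
6. I will describe the outcome as sleep estimated from at least 40 seconds of inactivity, making no claims about REM or other stages.

The existing recordings are sufficient for this baseline comparison, and I can run it this afternoon.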